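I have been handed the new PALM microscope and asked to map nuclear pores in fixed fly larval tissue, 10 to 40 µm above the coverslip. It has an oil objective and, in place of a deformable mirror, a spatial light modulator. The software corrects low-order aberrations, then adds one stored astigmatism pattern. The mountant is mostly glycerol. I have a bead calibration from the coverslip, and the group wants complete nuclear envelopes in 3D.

What does z depend on here? It comes from the width difference wx − wy, and its error is roughly the uncertainty in that difference divided by its slope against z. The modulator removes only the modes we select. Higher-order spherical aberration will still accumulate with depth, even in glycerol, and round off the spots. My deep nuclei would come out as flattened slabs.

Could I just recalibrate down there? That would fix the scale, but the slope would stay shallow and the precision poor. I need more astigmatism as I go deeper.

So I will simulate the point spread function every 5 µm with our aperture and refractive indices, refocus, and subtract only the modes we correct. I will add trial astigmatism amplitudes, fit the spots with our own software, and keep whichever best reproduces the coverslip curve. At each nucleus, I will measure depth, correct, and load that amplitude.

I have no evidence yet for this modulator, so I will first check that stage steps, scaled for focal shift, give matching z shifts at 40 µm.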